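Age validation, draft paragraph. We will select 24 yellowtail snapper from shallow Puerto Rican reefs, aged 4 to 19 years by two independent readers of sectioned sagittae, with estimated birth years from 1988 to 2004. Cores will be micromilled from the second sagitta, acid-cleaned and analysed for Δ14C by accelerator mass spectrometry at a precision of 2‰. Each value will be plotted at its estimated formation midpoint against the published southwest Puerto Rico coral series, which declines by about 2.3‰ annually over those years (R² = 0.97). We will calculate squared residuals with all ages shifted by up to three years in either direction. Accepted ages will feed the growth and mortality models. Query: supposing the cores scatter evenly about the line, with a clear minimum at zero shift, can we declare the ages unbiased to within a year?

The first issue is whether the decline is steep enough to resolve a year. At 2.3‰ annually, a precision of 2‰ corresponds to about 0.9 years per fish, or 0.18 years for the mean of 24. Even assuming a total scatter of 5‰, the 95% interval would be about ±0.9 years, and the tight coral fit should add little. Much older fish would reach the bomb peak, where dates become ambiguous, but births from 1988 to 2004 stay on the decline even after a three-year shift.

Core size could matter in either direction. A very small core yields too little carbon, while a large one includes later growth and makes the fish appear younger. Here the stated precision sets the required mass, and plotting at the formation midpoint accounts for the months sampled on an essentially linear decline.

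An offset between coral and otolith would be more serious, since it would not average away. How small would it have to be? On a straight decline, moving every core vertically is equivalent to moving every date, so just 2.3‰ uses up the whole year. If the coral ran 4.6‰ above local otoliths, fish underaged by two years would scatter evenly about the line with a clear minimum at zero shift. Both readers could miss the same zones, and the R² describes only how well the coral follows its own trend.

Shallow water in the same region makes rough agreement plausible, but the coral records one site, while the cores record nursery waters and some dietary carbon. Nothing stated limits their difference to about 2‰. This does not show that an offset exists, or which way it runs, only that the design cannot separate one from ageing error.

So no, that result would not establish that the ages are unbiased to within a year. Add about 25 archived age-0 otoliths from several comparable local sites, with collection dates spread over 1988 to 2004, and process them like the cores. Estimate their offset from the coral and repeat the shift test, carrying its uncertainty through. Make the declaration only if the combined interval lies within ±1 year. Until then, describe the ages as consistent with the coral series, assuming no offset.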